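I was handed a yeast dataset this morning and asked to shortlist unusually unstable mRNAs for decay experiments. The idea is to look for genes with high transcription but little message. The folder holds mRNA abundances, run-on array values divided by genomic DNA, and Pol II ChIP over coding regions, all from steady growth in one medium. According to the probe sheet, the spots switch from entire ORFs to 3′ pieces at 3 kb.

Run-on values sink faster with increasing ORF length than ChIP values do, and the DNA division doesn't cure that. Since transcription is my numerator, any inflation of a short gene's rate will look like rapid decay. I could end up shortlisting messages for being small.

My first thought is to level the two probe groups at 3 kb, but that leaves the gradual tilt inside each. Flattening everything would also discard the slight trend that ChIP supports. I want to remove just the excess.

So I'll z-score the log2 values of both assays on their overlapping genes, keeping the run-on mean and SD. For each probe group, I'll smooth each assay against length with lowess, trying a 20% span. My rate is then 2^[(run-on z − run-on curve + ChIP curve) × SD + mean]. Only after that will I divide by abundance and pick the highest ratios.

I'm taking ChIP's slope as genuine, and this approach has support from only one array platform. I'll check whether agreement with independent H3K36me3 data improves, and flag candidates whose ranks move sharply.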